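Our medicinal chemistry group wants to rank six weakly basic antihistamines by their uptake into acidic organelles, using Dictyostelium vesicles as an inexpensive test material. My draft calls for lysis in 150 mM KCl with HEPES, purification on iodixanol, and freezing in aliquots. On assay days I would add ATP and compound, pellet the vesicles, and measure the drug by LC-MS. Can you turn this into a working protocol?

The most important change is to replace the KCl with sucrose. Uptake depends on the pH gradient, and these vesicles can aggregate and lose it when isolated in over roughly 25 mM monovalent ions. Cations probably enter in exchange for protons while the pump is idle. ATP on assay day may not recover the gradient, leaving all six drugs looking poorly trapped.

1. Per litre, dissolve 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O. Add 0.154 g dithiothreitol just before use. Set pH 7.3 with Tris, because potassium and sodium already total 18 mM.
2. Feed a parallel culture 2 mg/ml FITC-dextran for two hours to serve as your acidity check.
3. Chill exponentially growing cells in five volumes of buffer for five minutes on ice, then push them twice through a 5 µm polycarbonate filter.
4. At 4 °C, spin for five minutes at 1,000×g, ten at 2,000×g and ten at 4,000×g, keeping each supernatant. Collect the vesicles for ten minutes at 20,000×g.
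5. Omit the iodixanol, which can cost acidity permanently. Work fresh, since freezing adds nearly half a pH unit.
6. Resuspend in the same buffer with 1 mM ATP and 10 mg/ml bovine serum albumin. Read the labelled batch's 494/450 nm excitation ratio at 518 nm emission against pH standards, aiming for the low sixes.
7. Pilot each drug promptly without diluting the sucrose, with and without 2 µM nigericin. The difference estimates gradient-dependent uptake. Albumin binds many drugs, so measure free concentrations too.

Support for the salt threshold is limited and inconsistent across labs. Before ranking anything, check pH and clumping over several KCl levels at constant osmolarity.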